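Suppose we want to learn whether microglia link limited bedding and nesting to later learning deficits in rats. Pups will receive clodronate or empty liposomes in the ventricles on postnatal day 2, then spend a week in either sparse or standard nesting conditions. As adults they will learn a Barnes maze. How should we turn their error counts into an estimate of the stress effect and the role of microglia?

The detail that matters is injection on day 2. In Sprague-Dawley pups of that age, empty liposomes lower the amoeboid share of frontal microglia within a day. An interaction with limited bedding hasn't been demonstrated, but we cannot assume it is zero.

Define D as mean errors after limited bedding minus mean errors after standard rearing. Let S be the effect of stress alone, P the extra stress effect due to anesthesia and injection, and L the extra stress effect due to liposomes. Then:

D(empty) = S + P + L.

Subtraction cancels whatever the vehicle does equally in both rearing conditions, but leaves these interactions. Even if clodronate brings D to zero, we cannot tell which terms made up the deficit. Two more treatments, each under both rearing conditions, supply the missing equations:

D(saline) = S + P, and D(uninjected) = S.

Thus L = D(empty) − D(saline), and P = D(saline) − D(uninjected).

Run all eight groups with enough litters to estimate these differences. Choose liposome-free depletion if L is clearly positive, and blame limited bedding alone only if S is.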